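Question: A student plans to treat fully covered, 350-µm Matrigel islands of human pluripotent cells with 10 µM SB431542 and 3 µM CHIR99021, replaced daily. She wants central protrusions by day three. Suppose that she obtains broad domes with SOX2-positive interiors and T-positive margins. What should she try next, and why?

Model answer: Her only evidence that the setup works is an intermediate readout. Such evidence is too optimistic when the final outcome has further requirements. Lipid vesicles given a detergent-purified enzyme can pass electrons yet make little ATP, probably because they leak protons.

Fate patterning corresponds to electron flow, and protrusion to ATP production. Trusting the markers, she might decide that her colonies began correctly and merely need longer. In fact, patterned domes are the usual product of inducing at confluence, although the mechanism is unsettled.

She should repeat with unchanged drug doses, seeding aggregates more sparsely or treating earlier, so that most islands are at least half covered but not full. Comparing about 50%, 70% and 90% coverage against confluence, she should select the condition by protrusion frequency and height in day-three side views.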